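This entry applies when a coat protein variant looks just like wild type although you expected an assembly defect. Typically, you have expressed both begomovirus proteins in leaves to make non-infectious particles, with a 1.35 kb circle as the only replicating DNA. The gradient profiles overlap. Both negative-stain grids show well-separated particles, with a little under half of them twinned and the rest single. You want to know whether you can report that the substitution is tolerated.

The straightforward reading is appropriate here, and an ordinary count will support it.

Paired particles can conceal a defect when separately expressed coat protein packages full-length DNA, roughly 2.7 kb. Under those conditions, even a protein with a failed interface can produce doubles, two distinct shells that are thought to share one DNA molecule and that band like geminates. Only pairs with a straight, full-width junction can then be accepted.

Your only replicating DNA is half that length and fits inside one isometric shell. The condition that produces doubles is absent, and an interface defect would be expected to leave you with singles alone. Proceed as usual.

1. Confirm from your records that variant and wild type were expressed, purified and stained in the same way, so that their proportions are comparable.

2. Code the images and choose fields by a fixed rule. Exclude clumps and particles cut off by the frame.

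3. Count several hundred particles per preparation, recording each twinned particle once as G and each single as I.

4. Calculate G/(G + I) for each preparation. Wild-type begomovirus protein can be expected to give roughly two geminates for every three singles with DNA of this size, so numerous singles are no cause for concern. That ratio rests on limited evidence, and your own control is the better benchmark.

5. Compare the fractions across independent preparations, and give the difference with a confidence interval. This shows how large a reduction your data could have missed.

6. If the fractions agree, report that the substitution is tolerated for geminate assembly with half-length DNA. Cite the gradients as support for encapsidation and include a representative field from each sample.

You do not need an extra round of junction classification or cryo-EM to reach this conclusion. A residue can lie near an interface and still accept a substitution.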